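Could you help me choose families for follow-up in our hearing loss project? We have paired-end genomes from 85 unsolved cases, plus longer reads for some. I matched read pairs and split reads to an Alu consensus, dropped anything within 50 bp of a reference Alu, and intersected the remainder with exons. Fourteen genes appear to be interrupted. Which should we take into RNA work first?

Refilter before ranking, because real coding insertions are so rare that a few artifacts can dominate your list.

Remove every candidate within 200 bp of a RepeatMasker 7SLRNA annotation. Alu descends from 7SL, so those reads match your consensus, yet the loci are classed as srpRNA and escaped your filter.

Next, discard pair-only calls within one library fragment length of reference Alus, where unusually long or short fragments mimic insertions. Exempt calls with long, uniquely anchored split reads.

Neither width is proven optimal, so check for leftover clustering beyond each boundary. Confirm survivors by PCR before extracting RNA.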